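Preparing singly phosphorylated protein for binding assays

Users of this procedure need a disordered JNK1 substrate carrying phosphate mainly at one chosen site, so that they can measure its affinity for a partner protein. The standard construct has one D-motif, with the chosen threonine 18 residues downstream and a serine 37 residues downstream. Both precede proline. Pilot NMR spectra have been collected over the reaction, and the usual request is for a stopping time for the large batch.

1. Identify the faster site from the spectra. Proximity hardly helps at 13 to 43 residues downstream, so stopping early may enrich the wrong phosphoform.
2. If the serine leads and substitutions are acceptable, exchange acceptors and match flanks. Serine reacts faster, but flanks can overrule it.
3. Keep both sites downstream, since upstream placement strongly suppresses phosphorylation.
4. Remeasure the rates, because these rules have limited support and mixed results across labs.
5. Quench at 2.3/k_fast for 90% occupancy. Check the unwanted site, expected at 1 − 0.1^(k_slow/k_fast), since it could distort the affinity.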